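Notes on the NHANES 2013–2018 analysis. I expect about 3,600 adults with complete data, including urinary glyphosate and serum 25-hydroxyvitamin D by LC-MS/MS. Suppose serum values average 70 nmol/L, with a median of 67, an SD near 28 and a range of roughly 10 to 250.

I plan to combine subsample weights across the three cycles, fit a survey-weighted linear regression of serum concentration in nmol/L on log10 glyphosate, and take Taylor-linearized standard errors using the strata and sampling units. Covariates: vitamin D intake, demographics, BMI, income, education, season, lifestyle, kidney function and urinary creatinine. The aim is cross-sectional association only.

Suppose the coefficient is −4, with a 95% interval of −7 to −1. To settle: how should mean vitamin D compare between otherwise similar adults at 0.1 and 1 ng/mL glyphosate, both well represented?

Going from 0.1 to 1 ng/mL is exactly one log10 unit, so the coefficient gives the comparison directly, provided nothing else distorts it.

I first wonder about skewed residuals, since vitamin D has a long upper tail. Least squares does not need normal residuals to estimate a mean difference, and Taylor-linearized errors assume neither normality nor constant variance. Trouble would require a few extreme, heavily weighted people to dominate. With 3,600 adults and a mean only 3 nmol/L above the median, that is unlikely. Even one person at 250 shifts the mean of a thousand similarly weighted people by only about 0.2 nmol/L.

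What else differs between the two groups? Concentrated urine raises measured glyphosate, and that would not cancel automatically, but creatinine and kidney function are already in the model. Serum is measured separately by a standardized assay, so calibration error should affect both groups alike. Drift between cycles would need to be several nmol/L and closely track glyphosate to explain the result, which seems improbable.

I would therefore report that adults at 1 ng/mL have a mean 25-hydroxyvitamin D about 4 nmol/L lower than otherwise similar adults at 0.1 ng/mL, with a 95% interval of 1 to 7 nmol/L lower. That is roughly 6% of the overall mean, or one seventh of a standard deviation. It is a modest, adjusted cross-sectional association, and the untransformed model is appropriate for estimating it.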